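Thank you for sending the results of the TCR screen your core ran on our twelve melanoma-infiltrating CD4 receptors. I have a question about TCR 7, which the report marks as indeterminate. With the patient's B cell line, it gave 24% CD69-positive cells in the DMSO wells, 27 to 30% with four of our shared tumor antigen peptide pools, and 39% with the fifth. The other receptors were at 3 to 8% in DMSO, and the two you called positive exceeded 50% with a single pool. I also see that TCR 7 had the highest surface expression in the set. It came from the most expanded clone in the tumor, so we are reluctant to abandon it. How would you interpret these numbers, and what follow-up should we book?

My best bet is that TCR 7 recognizes something the B cell line already presents, such as a self peptide or, if the line is transformed, an EBV peptide. Tonic signaling from high expression is the other likely explanation. The four pools look like background, while the fifth is a plausible but unconfirmed hit.

I would book these in order:

- Compare reporter cells alone, with the patient's line with and without class II blockade, and with HLA-mismatched cells. Activation alone indicates tonic signaling, which lower expression should reduce.
- Retest pool five in triplicate on whichever matched cells give the lowest background, then titrate its individual peptides.
- If the background requires the B cell line, test autologous monocytes or primary B cells, and interferon gamma-treated tumor cells if available.

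It is worth keeping.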